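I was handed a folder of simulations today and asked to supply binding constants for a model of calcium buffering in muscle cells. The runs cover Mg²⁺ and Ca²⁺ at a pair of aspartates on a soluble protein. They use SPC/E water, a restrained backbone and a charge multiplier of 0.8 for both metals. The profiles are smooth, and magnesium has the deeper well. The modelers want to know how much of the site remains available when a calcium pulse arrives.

Their answer depends on the ratio of the constants, and I cannot trust that yet. At 0.8, magnesium can bind a carboxylate reasonably while calcium binds too weakly. That can invent about 3 kJ/mol of selectivity, or roughly threefold in the ratio, however smooth the profiles look. Separate calibration is my priority.

1. I will simulate each ion with acetate, beginning at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling acetate likewise and keeping the boxes neutral.

2. Dehydration is slow, so my well-tempered metadynamics must bias water coordination as well as ion–carboxyl carbon distance. I will tune the switching radius to give six waters around bulk magnesium and seven around calcium.

3. From the reweighted bound and unbound populations and accessible unbound volume, I will compute ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). At low ionic strength I, log₁₀γ ≈ −0.52z²√I for charge z.

4. I will vary the bound cutoff around 0.4 nm, which omits solvent-shared pairs that experiments may count.

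5. I will adjust any factor that misses experiment, meaning −7.3 to −3.4 kJ/mol for magnesium or −6.8 to −2.5 for calcium. Ion–oxygen distances should stay near 0.21 and 0.23 nm, respectively.

6. I will rerun the protein, biasing the distances to both carboxyl carbons, and credit the site only with selectivity clearly beyond acetate's. Subtracting a fixed correction per aspartate would be unsafe, because the bias need not add.

7. I will repeat with another backbone conformation, since site width can shift magnesium binding by a few kJ/mol.

The evidence for 0.85 is thin and does not include measured protein affinities. I will give the modelers a range, treat preferences of 1–2 kJ/mol as unresolved, and suggest a competition titration if their conclusion changes within that range.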